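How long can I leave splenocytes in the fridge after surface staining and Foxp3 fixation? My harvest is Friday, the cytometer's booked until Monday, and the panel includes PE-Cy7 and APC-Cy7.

Friday to Monday is generally fine, provided you wash the fixative out. Fix for the usual 30 to 60 minutes, wash twice in perm buffer, and store the cells in FACS buffer at 4°C, sealed and wrapped in foil. Prolonged fixation and light are the main threats to PE-Cy7 and APC-Cy7.

I'd finish the Foxp3 stain on Friday so that Monday is just acquisition. If the harvest runs late, you can store the fixed, washed cells in FACS buffer, then return them to perm buffer and stain for Foxp3 on Monday. Either way, use a fixable viability dye before fixation, and keep the same schedule for experiments you'll compare.

You may see a little tandem breakdown, which shows up as extra signal in PE and APC. Make your single-stain controls on Friday with the same antibody vials, and fix and store them alongside the samples so that compensation reflects it. If Foxp3 is on PE or APC, include a Foxp3 FMO, since breakdown can look like dim positive staining.

Fixed cells pellet loosely, so start with about two million per sample and spin at 600 to 800 g for five minutes after fixation. Filter before running, and expect lower forward scatter than with fresh cells.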